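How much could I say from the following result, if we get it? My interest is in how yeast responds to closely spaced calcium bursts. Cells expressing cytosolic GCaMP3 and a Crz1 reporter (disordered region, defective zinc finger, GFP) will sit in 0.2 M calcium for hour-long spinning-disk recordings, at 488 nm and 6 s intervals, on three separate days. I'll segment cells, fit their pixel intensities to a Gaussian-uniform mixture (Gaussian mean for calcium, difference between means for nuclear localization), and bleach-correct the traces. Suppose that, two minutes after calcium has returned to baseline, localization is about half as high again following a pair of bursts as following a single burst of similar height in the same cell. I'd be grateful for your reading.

Let's draw the two signals first. GCaMP3 brightens the cell broadly, while the Crz1 reporter concentrates in a small patch. Both are green, so we rely on the pixel distribution to separate them. A uniform rise cancels in the difference between means, but a real burst also changes the spread and can obscure the nucleus, so we could misestimate localization during a burst. Our comparison, though, comes two minutes after calcium is back at baseline, about twenty frames later. GCaMP3 switches off within seconds. To create a 50% difference, it would have to leave a substantial bright patch specifically after pairs while the cytosol looked normal, which is unlikely.

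We should also consider bleach correction, since a pair could pull a fitted baseline more than a single burst. A smooth correction over an hour should be only slightly affected by such brief events. Provided pairs and singles are interspersed through the recordings, it is a poor explanation for an effect this large. Comparing within a cell also removes most differences in expression and geometry.

Now we ask what the extra half means. If nuclear reporter takes minutes to leave, the second burst arrives while some of the first response remains. One fresh response plus half of an earlier one gives the observed result, so we don't need cooperativity or a special burst-counting mechanism.

We can reasonably say that closely spaced bursts produce greater nuclear localization than a single burst of similar height, and that the response outlasts the calcium signal. That supports short-term integration of calcium history, without requiring an intact zinc finger. It doesn't identify the slow step or establish an effect on transcription by native Crz1. Plotting the excess against the interval between bursts would estimate how long that memory lasts.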